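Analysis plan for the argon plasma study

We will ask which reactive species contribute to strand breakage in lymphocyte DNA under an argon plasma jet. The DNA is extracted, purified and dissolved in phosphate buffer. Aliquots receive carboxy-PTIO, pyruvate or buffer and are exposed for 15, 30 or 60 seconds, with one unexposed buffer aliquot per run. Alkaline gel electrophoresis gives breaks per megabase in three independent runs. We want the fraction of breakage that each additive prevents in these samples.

We will compare exposed samples with and without scavenger in the usual way. That comparison can mislead when scavengers are applied to living cells, where they may cause DNA damage themselves. Carboxy-PTIO can give intact lymphocytes about 60% comet damage regardless of plasma exposure. Support for this is limited, and it appears harmless or protective in certain other cells and assays, so anyone treating cells should check with an unexposed, scavenger-only control.

Here the DNA is purified before it meets either additive. No metabolism, membranes or nucleases remain, and the question concerns only DNA in solution. A cellular toxicity screen is therefore unnecessary, and analysis will proceed as follows.

1. We will estimate break frequency from each lane's fragment distribution against size standards. Lanes outside the gel's resolving range will be flagged and omitted from protection estimates.
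2. We will plot raw break frequency against exposure time for each additive and for buffer, using the unexposed aliquot as that run's common baseline.
3. At each time, we will calculate protection as 1 − (S − B)/(V − B), where S is breakage after exposure with scavenger, V is breakage after exposure in buffer, and B is the baseline. We will use only times at which V clearly exceeds B.
4. We will calculate protection within each run, then report all three values with their mean and spread.
5. A shallower rise than in buffer will be read as protection. A matching rise will be read as no protection at that concentration.
6. Because scavengers usually react with several species, we will confirm each assignment using a chemically unrelated scavenger or a direct measurement, such as a peroxide assay of the exposed buffer.

The report will state how much breakage each additive prevents in naked DNA under these exposure conditions.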